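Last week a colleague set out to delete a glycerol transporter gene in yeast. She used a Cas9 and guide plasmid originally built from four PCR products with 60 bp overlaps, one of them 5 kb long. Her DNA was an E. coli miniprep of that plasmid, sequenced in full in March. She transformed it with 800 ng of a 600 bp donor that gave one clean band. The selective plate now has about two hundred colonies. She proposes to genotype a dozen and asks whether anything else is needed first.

Genotype the dozen colonies as proposed, using primers that sit outside the donor's homology arms. Run the parent strain and a no-template reaction alongside them, and report edited colonies over colonies tested. Growth shows only that the marker is present, so the locus has to be examined directly.

The mention of a 5 kb PCR product might give a reviewer pause. When yeast must build a plasmid from loose amplicons, a piece longer than 3–4 kb can look right on a gel yet lack its terminal overlaps, and the cells may close the plasmid without it. That situation calls for re-amplifying each piece with short outermost primers and switching polymerase for any that fail.

Her cells, however, received a finished circle that had been propagated in bacteria and completely sequenced. Its junctions are already made and its Cas9 cassette is known to be present. The only linear DNA is a short donor, for which a clean band is the usual standard. Testing fragment ends or changing enzyme would just delay her. She should restreak a positive colony, sequence across the deletion and carry on.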